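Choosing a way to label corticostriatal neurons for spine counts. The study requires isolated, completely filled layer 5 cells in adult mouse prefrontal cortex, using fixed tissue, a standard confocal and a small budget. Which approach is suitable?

Use sparse retrograde viral labelling, with dilute AAVretro-Cre in striatum and a concentrated Cre-dependent GFP in prefrontal cortex. The Cre dose sets how many cells are labelled, while each stays bright.

1. Inject about 200 nl of AAVretro-hSyn-Cre into dorsomedial striatum. Pilot 1:100, 1:1,000 and 1:10,000 dilutions of a stock near 10¹³ vg/ml.
2. In the same surgery, inject 300 nl of AAV-CAG-FLEX-EGFP at a few times 10¹² vg/ml into ipsilateral prefrontal cortex. Include one mouse without Cre, because leak can resemble sparse labelling.
3. Perfuse with 4% PFA after three to four weeks and cut 150 to 200 micron vibratome sections. Add anti-GFP staining if thin spines are faint.
4. Confirm each soma is in layer 5 using DAPI, since layer 2/3 also projects to striatum.
5. Image with a 60x or 63x oil objective, roughly 70 nm pixels and 0.2 micron steps. Count matched dendritic segments blind, treating the mouse as the experimental unit.

If an injection rig is available, retrobeads followed by Lucifer yellow filling in lightly fixed slices let you choose well separated cells, although the technique takes practice. Golgi staining, DiI and Thy1-GFP-M mice don't identify the projection on their own.

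Dilute the Cre virus freshly in low-binding tubes, as losses to plastic make labelling erratic.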